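Cell counting by flow cytometry is used to confirm that a treatment has removed dendritic cells, a class of immune cell, from mice. In inflamed lungs, the overall count can stay level despite successful depletion, because inflammatory dendritic cells increase as conventional ones disappear. Any sum can hold still in this way while its composition changes.

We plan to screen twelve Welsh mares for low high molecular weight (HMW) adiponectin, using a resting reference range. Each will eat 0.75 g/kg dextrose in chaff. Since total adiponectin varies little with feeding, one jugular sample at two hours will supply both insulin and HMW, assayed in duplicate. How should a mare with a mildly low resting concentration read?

This schedule assumes that a fraction is as stable as the pool containing it, although gains and losses within a pool can cancel. Total adiponectin corresponds to the overall cell count, and HMW to one subset. Unlike the cell count, our assay already resolves the subset, so the thing to fix is timing.

The mare may well read as normal and be missed. By an unknown mechanism, the glucose meal typically lifts HMW by a fifth to a half in two hours, with no evident change in the total. Mares and ponies tend to show larger rises. Collect as follows.

1. Withhold hay and concentrates for at least three hours.
2. Draw blood for HMW, baseline insulin and glucose immediately before the meal.
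3. Draw again at two hours for insulin and glucose, by catheter or a second needle.
4. Compare only pre-meal HMW with the resting range, and resample any mare whose first draw was missed.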